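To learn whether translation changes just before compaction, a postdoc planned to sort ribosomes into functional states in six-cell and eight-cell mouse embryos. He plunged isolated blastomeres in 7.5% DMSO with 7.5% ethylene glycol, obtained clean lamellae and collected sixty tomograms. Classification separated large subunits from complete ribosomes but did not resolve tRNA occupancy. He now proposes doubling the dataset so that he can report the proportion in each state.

The proposal overlooks the freezing medium. Telling these states apart depends on faint density differences, and cryoprotectant weakens them by reducing contrast against the solvent. He has given single cells an intact-embryo dose, roughly triple their requirement. Clean lamellae could never have warned him of this.

Before collecting more, he should refreeze both stages using KSOM with 1.75% of each agent for 3 minutes, followed by 2.33% of each for 3 minutes. Well-separated blastomeres of this age vitrify reliably at that final concentration. Stopping at 1.75% leaves some crystalline ice. On his own freezer, he should try doses on either side and settle on the lowest dependable one, using it for both groups.

He should then refine subsets of N particles to resolution d and plot 1/d² against ln N. A steeper slope, equal to 2/B, indicates a smaller B-factor and better data. Lowering the dose is not guaranteed to resolve tRNAs, since its separate contribution is unknown, so a small pilot classification should precede any claim about state proportions.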